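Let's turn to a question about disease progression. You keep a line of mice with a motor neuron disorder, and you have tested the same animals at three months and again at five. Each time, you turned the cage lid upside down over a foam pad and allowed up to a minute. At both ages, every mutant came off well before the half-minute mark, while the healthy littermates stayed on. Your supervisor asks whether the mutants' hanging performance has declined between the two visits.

Can you use the times you have? Think about when a lid lets you down. A mildly affected mouse finds a secure spot, stops moving, puts its back feet over the bars and loops its tail around one. It sits out the minute and gets the same score as a healthy mouse. When that happens, you score how it holds on and bring out a thin rod, where it has to haul up its hindquarters and travel.

Now look at our animals. Every mutant falls early, even at the younger age. The lid already exposes their impairment, and none of their times is pressed against the upper limit. We have no reason to make the job harder for them.

So do the ordinary thing. For each mutant, subtract the three-month time from the five-month time. Plot those changes, and give their mean with a confidence interval, using a paired t test if they look reasonably normal. Show body weights alongside, as you would for any hanging test. Then tell your supervisor how much hanging performance has changed.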